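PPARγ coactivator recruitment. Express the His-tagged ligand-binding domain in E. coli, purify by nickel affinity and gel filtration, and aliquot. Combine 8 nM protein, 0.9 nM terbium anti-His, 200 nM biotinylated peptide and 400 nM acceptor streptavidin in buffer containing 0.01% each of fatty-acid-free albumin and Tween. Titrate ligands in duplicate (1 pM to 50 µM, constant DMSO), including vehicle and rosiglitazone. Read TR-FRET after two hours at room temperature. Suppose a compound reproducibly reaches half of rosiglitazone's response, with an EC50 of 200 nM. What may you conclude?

The receptor folds among bacterial lipids and may carry a fatty acid through both columns and into the aliquot. If retained, that occupant could raise basal recruitment and compete with the compound. On entering the well, however, the receptor is diluted to 8 nM, bringing roughly that much lipid at most. Fatty acids typically bind with micromolar affinity and exchange well within two hours, while roughly 1.5 µM albumin, plus detergent, takes up what leaves. Meaningful competition would require free lipid near its dissociation constant, around a hundredfold or more above the amount available.

The receptor then waits at room temperature, where unfolding or adsorption could remove it from the assay. Albumin and Tween limit surface losses, two hours is mild for this domain, and the rosiglitazone wells experience the same wait. At reading, it should be functional and equilibrated with ligand and peptide, and too dilute to deplete a compound at 200 nM appreciably.

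Provided the half-height response is a plateau, the compound is a partial agonist for recruitment of this peptide, with about 50% of rosiglitazone's efficacy and an EC50 of 200 nM under these conditions. That EC50 is not itself a binding constant, and efficacy in cells may differ.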